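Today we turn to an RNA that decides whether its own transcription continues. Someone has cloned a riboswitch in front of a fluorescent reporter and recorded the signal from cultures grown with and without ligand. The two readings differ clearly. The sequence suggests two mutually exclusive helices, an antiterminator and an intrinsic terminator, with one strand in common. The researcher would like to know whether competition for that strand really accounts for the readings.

Those readings arise because each polymerase either stops at the terminator or carries on into the reporter. It can carry on because the antiterminator formed, or because the terminator simply failed. The light looks the same either way.

That matters when we mutate. The tempting experiment inverts a long run of terminator pairs, so that the common strand no longer matches its upstream partner. Complementarity, GC content, and the U-tract all survive, and we predict a silent reporter. But inverting as few as four pairs at the loop end can cripple the terminator and give the opposite result. The cause is unsettled, and calculated stability cannot exclude it. That count also comes from only one hairpin, so we must locate the limit for ours.

First, find the terminator pairs whose 5′ bases serve in both helices. Second, invert them cumulatively, a single pair per step, in separate series from the two ends. Too few changes may leave switching intact, and too many may ruin termination. Large jumps can miss everything in between.

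Third, and this is what makes the experiment interpretable, rebuild every mutant and the wild type without the aptamer, taking the antiterminator's upstream strand with it. Now any extra light points to the terminator itself. Spoiling the U-tract cannot give you that information.

Fourth, measure these alongside the whole switches, with the latter in both ligand conditions. Readthrough equals (F − B)/(C − B). Here F is the isolated terminator's signal, B is the cells' background, and C is a matched reporter without any terminator. Fifth, keep mutants whose readthrough resembles wild type, given the replicate spread and dynamic range.

Among those, constant low expression supports the competition model, while high expression hints at an unintended upstream fold. Rely on the smallest silent mutants, and look for agreement between the series. Should none qualify, alter the antiterminator's other strand where ligand binding permits. Remember that this reasoning does not transfer directly to translational or Rho-dependent switches.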